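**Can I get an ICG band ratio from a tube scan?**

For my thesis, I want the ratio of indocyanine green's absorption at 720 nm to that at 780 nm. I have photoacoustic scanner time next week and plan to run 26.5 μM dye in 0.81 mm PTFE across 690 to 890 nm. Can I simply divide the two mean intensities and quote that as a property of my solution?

**Best answer**

Tubes scanned together share the scanner's wavelength and pulse energy errors, while a change in one sample affects only that tube. You'll need that distinction, because ICG in this tubing does not reproduce its cuvette spectrum. Its bands move about 20 nm toward longer wavelengths and become more alike in height, so your two readings would sample a different curve. Its cross-section is also a ring, which a mean intensity conceals.

Put copper sulfate, nickel sulfate and water in matching tubes next to the dye. Bring the absorbers to a peak optical density of 1 per centimeter and measure their cuvette absorbances, A. Examine the slices, segment the tubes and subtract the background to get each mean, S. Then compute S × A_copper / S_copper across the whole range.

Plot nickel against its own absorbance first, since the calculation guarantees a match for copper. If nickel lines up and ICG doesn't, don't recalibrate anything. Put the ICG tube curve aside and take your thesis ratio from the cuvette.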